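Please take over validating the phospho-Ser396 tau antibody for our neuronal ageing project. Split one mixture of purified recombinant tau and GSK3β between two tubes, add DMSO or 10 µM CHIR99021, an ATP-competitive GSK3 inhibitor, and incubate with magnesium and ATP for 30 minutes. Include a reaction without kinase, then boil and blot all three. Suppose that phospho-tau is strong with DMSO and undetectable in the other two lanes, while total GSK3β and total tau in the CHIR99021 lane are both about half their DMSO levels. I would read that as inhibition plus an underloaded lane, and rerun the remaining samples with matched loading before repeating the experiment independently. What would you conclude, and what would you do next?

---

Your reading depends on whether the phospho-tau band could vanish without any fall in phosphorylation. Its intensity reflects how much tau reached the membrane, what fraction was phosphorylated, and how well the antibody detected it.

Loading alone fits poorly. Half as much of an equally phosphorylated sample should give roughly half of a strong band, which would still be visible. A band close to the detection limit could disappear that way, but that is not what you describe.

Could the lower totals be a real effect of the drug? In cells I would consider altered synthesis or degradation, but these are purified proteins split from one mixture, with no machinery for either. Precipitation or sticking to the tube is possible, though it would have to remove two very different proteins to the same extent. Even then, half the kinase acting on half the substrate should leave some detectable product from an otherwise strong reaction. Phosphorylation might also change how a total tau antibody binds, but that would not explain the matching drop in GSK3β. A shared loading or transfer difference explains both most simply, and your rerun will test it directly.

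The antibody might instead be recognizing tau regardless of phosphorylation, but the blank reaction without kinase argues against that. Nor is the inhibitor likely to interfere with detection, since boiling and electrophoresis separate it from the proteins. Competition from ATP could have weakened inhibition, but would have left more signal rather than less.

I would conclude, with good confidence, that CHIR99021 inhibited the reaction, that its lane was underloaded, and that the antibody detects tau in a manner dependent on GSK3β phosphorylation. That is the extent of the claim, because GSK3β modifies several tau sites and this blot does not distinguish Ser396 from its neighbours. I would not put a percentage on the inhibition from an undetectable band.

Next I would do just what you propose, rerunning the remaining samples with matched loading and then repeating the experiment independently.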